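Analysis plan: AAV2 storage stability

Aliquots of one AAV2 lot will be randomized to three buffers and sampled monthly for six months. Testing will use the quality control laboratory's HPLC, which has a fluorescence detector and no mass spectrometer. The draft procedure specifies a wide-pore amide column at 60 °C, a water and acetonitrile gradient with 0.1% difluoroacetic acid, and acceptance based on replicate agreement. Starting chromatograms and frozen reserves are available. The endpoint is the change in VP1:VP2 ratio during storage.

**Primary measurement.** We will amend the column temperature to 25 °C and repeat the starting measurements from reserves. Hot amide columns retain these proteins less strongly, allowing VP1 signal into the VP2 integration window. The ratio can fall by about half, and comparing time points need not cancel that bias.

**Acceptance.** Runs will be judged on VP1/VP2 resolution as well as precision, because a wrongly divided peak can repeat closely. Since the cool setting has had little validation, we will first run one reserve at 25, 45 and 60 °C, examining resolution, recovery and carryover. Opposite shifts in the two proteins with a steady total will be read as overlap. The chosen temperature will then remain fixed.

**Calculation.** The endpoint will use (A₁/W₁)/(A₂/W₂), where A is area, W is tryptophan count, and the subscripts denote VP1 and VP2. Any small peak between VP3 and VP1 will be integrated separately.

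**Reporting.** Values will be presented as comparative estimates. Unresolved samples will contribute only a VP1 plus VP2 total, unless an outside laboratory distinguishes them by intact mass.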